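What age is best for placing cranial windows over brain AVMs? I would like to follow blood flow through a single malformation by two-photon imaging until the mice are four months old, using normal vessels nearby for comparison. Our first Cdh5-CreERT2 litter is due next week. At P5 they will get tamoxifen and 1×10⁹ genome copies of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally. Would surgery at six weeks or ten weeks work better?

Lower your vector dose about thirtyfold, to 3×10⁷ genome copies per pup, before choosing a surgery date. Although 1×10⁹ sounds small for gene delivery, rare initiating events are enough to make AVMs. You would get around 60 per brain, with reduced survival. Work backwards from the number you want: dose ≈ mean lesions × 1.6×10⁷. About two lesions lets mice reach adulthood. This estimate is thinly supported, so check counts and four-month survival with your lot at 1×10⁷, 3×10⁷ and 1×10⁸. Locate each lesion before placing a window, since positions are unpredictable.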